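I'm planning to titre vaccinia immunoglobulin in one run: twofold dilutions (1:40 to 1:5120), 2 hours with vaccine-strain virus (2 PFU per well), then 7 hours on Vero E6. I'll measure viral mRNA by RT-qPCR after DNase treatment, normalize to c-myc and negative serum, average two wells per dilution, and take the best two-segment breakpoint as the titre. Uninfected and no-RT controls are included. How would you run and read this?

At an average of 2 PFU per well, Poisson sampling leaves about 14% of wells with no plaque-forming virus and gives roughly 70% variation in dose, or 50% after averaging duplicates. Seven hours is within one replication cycle, so mRNA will track those few founding infections. Chance will mimic neutralization and make the negative-serum reference erratic too. Neither c-myc normalization nor your controls can correct this, and the fit will return a breakpoint regardless.

I wouldn't trust a titre from this design. Use a few hundred PFU per well, confirm that signal scales with input, run at least triplicates, and then read the breakpoint alongside a fitted 50% neutralization titre.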